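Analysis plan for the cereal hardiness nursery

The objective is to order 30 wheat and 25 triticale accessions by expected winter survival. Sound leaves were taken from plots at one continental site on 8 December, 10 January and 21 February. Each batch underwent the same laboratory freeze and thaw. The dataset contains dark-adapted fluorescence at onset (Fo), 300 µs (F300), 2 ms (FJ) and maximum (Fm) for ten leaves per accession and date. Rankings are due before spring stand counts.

A ranking pooled over all three dates could misplace hardy accessions, because leaves collected before prolonged natural frost reflect survival poorly. February will therefore be the primary dataset, and each species and date will be analyzed separately.

We will derive φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo), followed by four indicators:

- TRo/CS = φPo × Fo
- ETo/CS = TRo/CS × (1 − VJ)
- RC/CSo = TRo/CS × VJ/Mo
- RC/CSm = RC/CSo × Fm/Fo

A run will be accepted only if accession means for all four correlate negatively with dissipation, Fo − TRo/CS. Otherwise, we will suspect inadequate acclimation and resample before spring growth. Accepted runs should also show positive correlations with (Mo/VJ)(1 − VJ). Their absence will flag possible field damage without excluding the run.

Accessions will be ranked from highest to lowest on the four indicators. Because the timing evidence comes from one site and the checks are provisional, key selections will undergo regrowth testing.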